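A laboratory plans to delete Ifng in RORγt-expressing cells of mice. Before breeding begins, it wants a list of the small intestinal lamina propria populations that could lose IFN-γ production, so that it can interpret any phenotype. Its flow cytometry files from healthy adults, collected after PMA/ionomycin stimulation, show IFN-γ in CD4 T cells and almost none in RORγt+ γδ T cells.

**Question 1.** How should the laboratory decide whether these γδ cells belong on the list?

**Answer.** Prime fresh cells with IL-23 (40 ng/mL) for 3 hours, add PMA, ionomycin and monensin for 3.5 more, and stain IFN-γ alongside IL-17A. List the population if IFN-γ clearly exceeds the monensin-only background.

**Question 2.** Why can't the existing files settle this?

**Answer.** Without priming, even capable cells stay almost entirely negative, so the laboratory could overlook an affected population.

**Question 3.** Would IL-12 serve equally well?

**Answer.** No. It would understate their potential contribution, chiefly by missing IL-17A/IFN-γ double producers. Evidence for that gap is limited, so compare both cytokines in paired wells.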